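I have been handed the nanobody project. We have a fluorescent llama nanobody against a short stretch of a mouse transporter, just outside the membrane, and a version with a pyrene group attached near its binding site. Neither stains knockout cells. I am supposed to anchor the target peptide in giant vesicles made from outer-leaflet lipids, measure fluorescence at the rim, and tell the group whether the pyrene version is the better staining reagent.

A bright rim arises whenever labeled protein collects at the bilayer, whether it is holding the peptide or the lipids. Pyrene could do the latter. Cholesterol and phosphatidylethanolamine encourage such sticking, probably because their small headgroups leave hydrophobic patches exposed. The knockout cells cannot reassure me, since they have a glycocalyx and my vesicles will not. I could easily mistake lipid binding for a better reagent, so I need a substitute coat.

I will make peptide-free vesicles with x mol% DSPE-PEG2000, varying x from 0 to 5. POPC and cholesterol will each be 0.4(100−x) mol%, and sphingomyelin 0.2(100−x) mol%. A trace of lipid dye will replace some POPC.

Next I will add the pyrene nanobody at its working concentration, say 250 nM for 15 minutes, with the plain nanobody in parallel. For at least 20 vesicles per condition, I will divide equatorial rim intensity by background, so 1 means nothing detectable. The key decision is to take the lowest PEG level that brings the conjugate down to the plain nanobody's background. I expect around 3 mol%, and I must titrate again if I change lipids.

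Then I can add anchored peptide to the lipids in organic solvent, at one per 250 lipids, and electroform. Both nanobodies will go onto coated vesicles with intact peptide, no peptide, or peptide whose critical residues are changed to alanine. Only the first should light up, and I will check that pattern against expressing and knockout cells.

I also want epitope-bearing PEGylated POPC vesicles as a positive control, probably needing 5 mol% PEG-lipid. If the plain nanobody binds only there, the thicker, stiffer cholesterol-rich membrane may simply be restricting access.

These amounts rest on a single Fab, so my controls must establish whether they suit a nanobody. Success would neither prove the glycocalyx explanation nor guarantee cellular affinities.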